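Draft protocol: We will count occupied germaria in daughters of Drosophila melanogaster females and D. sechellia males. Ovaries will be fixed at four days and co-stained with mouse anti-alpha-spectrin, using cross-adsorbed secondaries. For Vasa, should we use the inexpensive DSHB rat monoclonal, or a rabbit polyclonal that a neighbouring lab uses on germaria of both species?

Comments: Confusion between rat and mouse primaries is the obvious concern, but cross-adsorbed secondaries address it. The weightier issue is asking one binding site to represent two related molecules. Whichever lacks the site goes uncounted. Antithrombin, used to detect a sulfate modification on cell-surface sugars, similarly sees only certain arrangements, and can report none while plenty remains. Here, unseen sechellia Vasa could exaggerate germ cell loss.

The monoclonal detects melanogaster but not D. simulans Vasa, and hybrids of those two show only the simulans protein from the germarium through stage 3. For your cross that is a suspicion, but enough to favour the polyclonal.

1. Confirm that it stains both parents' germaria in your hands.
2. Co-stain some hybrids with both antibodies, looking for germaria that the monoclonal misses.
3. Score with the polyclonal, confirming empty germaria by spectrin.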